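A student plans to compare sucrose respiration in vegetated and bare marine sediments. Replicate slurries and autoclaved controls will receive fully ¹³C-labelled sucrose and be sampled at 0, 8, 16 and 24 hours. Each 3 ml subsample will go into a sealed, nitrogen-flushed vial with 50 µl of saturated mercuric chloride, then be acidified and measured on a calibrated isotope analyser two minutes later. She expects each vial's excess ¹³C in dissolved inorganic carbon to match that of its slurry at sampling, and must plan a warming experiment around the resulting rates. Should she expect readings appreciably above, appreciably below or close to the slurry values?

Each subsample carries labelled inorganic carbon, leftover sucrose and live cells into the vial. Readings would rise if respiration continued there. The mercuric chloride comes to roughly 4 to 5 millimolar, ordinarily ample, although sulfide and organic matter in sediment can bind mercury and weaken it. That could matter during days of storage. Here, acidification and measurement follow within about two minutes, and even unchecked respiration for that time would add only about 0.4 percent of what accumulates over eight hours at a steady rate.

Acid can hydrolyse the remaining sucrose, but the products are glucose and fructose, which stay in solution. Appreciable conversion to carbon dioxide is implausible so quickly, and the time-zero samples and autoclaved controls would reveal a chemical blank.

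Acid also releases carbon dioxide from any sediment carbonate. This lowers the isotope ratio, but adds essentially no ¹³C above natural abundance, so the amount of excess ¹³C is conserved. Label precipitated as carbonate during a single day should usually be minor.

Finally, the carbon dioxide divides between liquid and headspace. The vial is flushed before filling and stays sealed, so no label is swept away. Partitioning is covered by routine calibration with standards handled in the same way, and isotope fractionation is tiny beside the signal from fully labelled sucrose.

She should expect readings close to the slurry values, with fairly high confidence, taking excess ¹³C in the usual way as an amount calculated from concentration and enrichment. With the prompt measurement described, she can proceed as planned and use the resulting rates to design the warming experiment.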